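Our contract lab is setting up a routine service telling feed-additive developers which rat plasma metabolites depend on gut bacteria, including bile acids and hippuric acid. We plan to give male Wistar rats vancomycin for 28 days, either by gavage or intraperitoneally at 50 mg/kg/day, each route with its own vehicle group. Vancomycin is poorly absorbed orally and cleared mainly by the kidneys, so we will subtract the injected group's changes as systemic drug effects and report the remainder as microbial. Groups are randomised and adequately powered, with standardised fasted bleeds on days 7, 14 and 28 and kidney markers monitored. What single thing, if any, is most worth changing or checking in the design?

Let's write down what the subtraction assumes: injection reproduces the systemic effects of gavage while leaving the gut bacteria alone. Separate vehicle groups cover handling and route, and randomisation and standardised fasted bleeds cover allocation and feeding, so we can concentrate on where the drug goes.

Mainly renal clearance still leaves room for some excretion into bile and intestine. A 300 g rat receives 15 mg daily. If just 1% reached roughly 10 g of gut contents, we would have about 15 µg/g, whereas susceptible Gram-positive bacteria are inhibited at around 1 µg/mL. That percentage is a guess, and binding would reduce the active concentration, but a small leak could clearly suffice. Poor absorption would then keep the drug in the lumen, replenished for 28 days. The affected organisms would include the clostridia that make secondary bile acids and contribute to hippurate precursors. If both routes lower those metabolites, we subtract a real microbial effect and tell clients it is absent.

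Could we rescue the subtraction by showing that the injected rats' microbiota is intact? Only if systemic exposure also matched, and it doesn't. Gavaged rats absorb very little, while injected rats receive substantial exposure. We would be removing effects that the oral group hardly experienced. Hippurate is especially vulnerable because it is cleared by tubular secretion, and vancomycin can injure the tubules. Kidney markers would flag overt damage, but normal values would not make the two exposures equivalent.

So the injected group risks both erasing true microbial dependence and creating false signals, and the subtraction is the thing to change. We should use gavage against its own vehicle as the primary comparison, confirm the community shift by faecal profiling, and report the results as metabolites responsive to vancomycin-induced disruption of the gut microbiota.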